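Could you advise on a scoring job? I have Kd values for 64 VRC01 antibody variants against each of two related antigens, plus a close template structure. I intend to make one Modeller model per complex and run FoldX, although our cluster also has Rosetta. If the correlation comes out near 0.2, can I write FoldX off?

On VRC01 variants with two related antigens, Rosetta models give FoldX roughly double the affinity correlation that Modeller models do. So build ten models per complex in each program, with identical template, minimization and RepairPDB treatment. Correlate mean scores with RT ln Kd, one antigen at a time, going to twenty models if correlation is still climbing. Resample variants to put a confidence interval on the difference between programs. Add variants if it is inconclusive, and keep the cheaper program if the difference is clearly small. Given a clear gap, adopt the winning program and score together once withheld variants confirm them.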